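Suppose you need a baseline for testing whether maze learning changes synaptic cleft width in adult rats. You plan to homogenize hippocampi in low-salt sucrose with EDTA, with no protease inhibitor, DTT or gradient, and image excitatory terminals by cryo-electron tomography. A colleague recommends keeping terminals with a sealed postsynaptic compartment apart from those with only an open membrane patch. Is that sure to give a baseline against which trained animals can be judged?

**1. Does separating the terminals remove a real source of error?**

Yes. In this kind of preparation, open terminals have clefts of about 40 nm, roughly 30% wider than intact synapses in newborn-rat cultures. Sealed terminals lie near the cultured value, a little over 30 nm. A combined mean therefore moves with the proportion of open terminals, and a change in that proportion could pass for learning. Reporting each class by itself removes this dependence.

**2. How should the baseline be collected?**

Label every terminal by its postsynaptic membrane before measuring it. The postsynaptic density is no guide, because its clusters have similar widths in both classes. Expect only about a fifth of terminals to be sealed, so image around fifty per preparation to find ten.

Keeping to one buffer and fixed membrane landmarks, measure about ten of each class, preferably in each of three preparations. Subtract the sealed mean from the open mean each time. The gap need not match the nominal 8 nm, since the sealed figure also covers material isolated with protease inhibitor and DTT. If open clefts keep coming out several nanometers wider, do not present them as native. If the classes agree, do not assume that your samples carry a 30% excess.

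**3. Is the sealed baseline then certain to be the width in the animal?**

No. Isolation could shift both classes together, which their difference would never reveal. Agreement with cultures does not settle the adult value either, because age, buffer and imaging conditions differ. A claim about native width needs intact synapses measured the same way.

For the maze experiment, establish two baselines and compare trained with untrained rats within each class. Use sealed terminals as the primary outcome, and describe it as cleft width after isolation.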